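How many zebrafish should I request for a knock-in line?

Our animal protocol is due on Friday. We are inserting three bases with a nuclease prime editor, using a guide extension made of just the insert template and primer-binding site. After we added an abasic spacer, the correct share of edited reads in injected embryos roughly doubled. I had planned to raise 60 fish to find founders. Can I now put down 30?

That result doesn't justify halving the number. Founders come from correct alleles among all alleles, so go back to your counts and calculate yield = exact reads / all reads.

What doubled was precision = exact reads / edited reads. An abasic spacer removes many scaffold-containing products from that denominator. In zebrafish it has no established effect on exact insertions, unlike in human cell culture. Unless your recalculated yield says otherwise, assume you need as many fish as before.

Your best chance of using fewer is a pegRNA. Between the scaffold and insert template, add about 13 nt that are the reverse complement of the PAM-containing strand directly downstream of the cut. This homology arm tends to raise yield severalfold over relying on end joining. That is known for only a few sites, so confirm it in about ten individually sequenced embryos.

Write the request in stages, with a first cohort sized from pilot yield. Embryo reads do not measure germline transmission, so sequence offspring from those adults before deciding whether to raise more.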